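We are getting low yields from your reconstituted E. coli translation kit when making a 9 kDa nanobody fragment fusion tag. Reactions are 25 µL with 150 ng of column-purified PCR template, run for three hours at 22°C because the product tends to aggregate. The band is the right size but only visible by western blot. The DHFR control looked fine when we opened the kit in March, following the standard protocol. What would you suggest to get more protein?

The likeliest cause is 22°C, which sharply slows both transcription and translation. Run DHFR and your template side by side at 22°C and 37°C.

1. If both are weak only at 22°C, try 30°C for four to six hours, or 25°C overnight. Compare supernatant and pellet, adding DnaK mix for aggregation, or disulfide enhancer if your fragment retains its cysteine pair.
2. If DHFR is now weak at 37°C, the kit has probably deteriorated. Replace it and store single-use aliquots at −80°C.
3. If only yours is weak at 37°C, make the first six codons AT-rich, check the ribosome binding site, and titrate 50 to 500 ng of template.

Use a Tricine gel, since 9 kDa bands are easily lost. If yields stay low, try an N-terminal SUMO fusion.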